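As Legionella bacteria lacking the adaptor IcmS enter stationary phase, they destroy DotL, a core part of their secretion machine. Export then drops even for proteins that never needed the adaptor, making them look dependent on it. Removing one component can take away a second, while the first receives all the credit.

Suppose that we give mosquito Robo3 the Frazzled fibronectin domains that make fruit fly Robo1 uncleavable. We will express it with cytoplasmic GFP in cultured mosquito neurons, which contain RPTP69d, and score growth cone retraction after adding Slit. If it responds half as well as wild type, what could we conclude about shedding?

A single large alteration is standing in for the loss of a single function, although anything else relying on that region may fail with it.

| Role | Legionella | Robo3 |
|---|---|---|
| Alteration | IcmS deletion | Domain swap |
| Intended loss | Adaptor activity | Shedding |
| Additional loss | DotL | Possibly RPTP69d binding |
| Tempting claim | Export needs the adaptor | Retraction needs shedding |

Weak retraction might simply reflect less surface receptor, so it would not establish a role for shedding. Earlier harvesting spares DotL, but timing can't be expected to restore a binding surface.

In cultured cells, the fruit fly Robo3 chimera is cleaved normally, yet loses detectable binding to RPTP69d and the surface increase that this partner provides. The mosquito version needs testing for both faults. Locate its cut directly, and try small substitutions there. Require a lower cleaved fraction, calculated as fragment divided by fragment plus full-length receptor, and less ectodomain in the medium. Before interpreting retraction, confirm that Slit binding, RPTP69d binding and surface regulation all match wild type.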